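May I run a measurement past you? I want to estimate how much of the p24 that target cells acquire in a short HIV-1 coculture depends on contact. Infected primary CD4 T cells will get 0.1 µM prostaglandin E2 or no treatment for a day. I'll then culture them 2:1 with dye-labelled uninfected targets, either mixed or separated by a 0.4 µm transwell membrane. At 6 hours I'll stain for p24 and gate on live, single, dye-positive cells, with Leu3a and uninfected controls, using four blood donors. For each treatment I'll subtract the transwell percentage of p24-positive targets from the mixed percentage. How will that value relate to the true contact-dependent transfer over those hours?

Let me think about what each arm contains. Mixed targets get p24 through contact and from free virions, while separated targets get only free virions, which fit through 0.4 µm pores. Six hours is too short for appreciable new Gag synthesis in the targets, so you are measuring acquired material. The dye and singlet gates should remove donors and most conjugates.

The subtraction does assume equal cell-free exposure, and the membrane and extra distance will reduce that exposure somewhat. That would inflate your difference, but by how much? Free virus released over six hours usually makes very few primary T cells detectably p24-positive, whereas synapses deliver large packets of it. Even a severalfold error in such a small term would change little, and Leu3a should bring the mixed signal down towards that background. Any effect of prostaglandin E2 on virus release is also covered, because each treatment has its own transwell.

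So your value should be a good estimate of the percentage of targets acquiring p24 through contact, and it will probably account for most of the mixed-culture signal.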